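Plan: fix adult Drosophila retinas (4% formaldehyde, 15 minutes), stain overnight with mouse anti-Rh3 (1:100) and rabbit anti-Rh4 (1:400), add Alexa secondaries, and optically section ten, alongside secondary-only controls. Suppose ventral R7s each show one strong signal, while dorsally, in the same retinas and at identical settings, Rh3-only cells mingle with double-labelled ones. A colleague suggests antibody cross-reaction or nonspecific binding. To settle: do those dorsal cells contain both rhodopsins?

If co-expression were the wrong conclusion despite clean controls, the likeliest culprit would be a primary antibody, because secondary-only samples cannot reveal what the primaries bind. Rh3 and Rh4 are related proteins, so cross-reaction is a fair concern. However, the retinas supply their own test. If anti-Rh4 recognised Rh3, the ventral Rh3 cells and the dorsal Rh3-only cells should also be double-labelled. If anti-Rh3 recognised Rh4, the strongly stained ventral Rh4 cells should be. Neither happens at identical settings, which also argues against bleed-through and cross-reacting secondaries.

To survive these comparisons, cross-reaction would require far more rhodopsin in the double-labelled cells than in the already bright single-labelled ones. Nonspecific binding would require an unrelated antigen confined to a subset of dorsal R7 rhabdomeres. Both are unlikely, and uneven fixation or penetration would produce patches or gradients, rather than intermingled cell types.

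The other step invisible to the controls is assigning both signals to one cell. R8 lies directly beneath R7 and expresses Rh3 at the dorsal rim. That exception covers only the outermost row or two, however, where R7 also expresses Rh3, so it would not supply the Rh4 signal. Individual optical sections at R7 depth can also separate the two cells.

The dorsal double-labelled cells should therefore be read as containing both rhodopsins. This fits the known organisation of the eye, in which yellow-type R7s of the dorsal third express Rh3 alongside Rh4, while neighbouring pale-type R7s express Rh3 alone.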